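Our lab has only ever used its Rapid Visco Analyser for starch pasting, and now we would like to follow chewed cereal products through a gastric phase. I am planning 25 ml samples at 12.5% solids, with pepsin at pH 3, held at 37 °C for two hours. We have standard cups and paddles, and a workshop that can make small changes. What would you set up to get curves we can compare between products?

Ask the workshop to modify the cup and leave the paddle alone. Unlike a starch slurry, chewed food holds together, and it can be swept around a smooth cup without dispersing. Cutting the paddle down would probably make that easier.

Have three plastic ribs, 1 × 1 × 50 mm each, attached vertically to the inner wall, a third of a turn apart. These baffles reduce the narrowest gap from 1.9 mm to roughly 1 mm, so the bolus is broken against them. Test for rubbing and for loosening in warm acid, and beware of hard particles, which could jam.

Try 120 rpm first, although it is not a proven optimum. Look for food riding on the paddle, and sieve the neutralised digest to confirm breakup. Then keep the settings unchanged for randomised triplicates, logging every second.

Expect the baseline to drop over about five minutes and perhaps climb later. Compare its final level between products as a relative value. Save the sharp spikes too, since they probably come from fragments catching and indicate roughly how long coarse pieces persist.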